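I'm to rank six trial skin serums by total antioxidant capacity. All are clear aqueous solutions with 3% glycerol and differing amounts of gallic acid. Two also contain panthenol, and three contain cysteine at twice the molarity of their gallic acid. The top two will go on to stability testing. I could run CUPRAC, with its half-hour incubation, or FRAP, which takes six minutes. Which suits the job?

A ranking needs a common scale, and these recipes differ in which reactive ingredients occur together. If one ingredient alters another's colour yield during the test, certain combinations collect a bonus unrelated to how much they contain. Testing the ingredients singly would never reveal it.

The combination to watch is cysteine with gallic acid. From cysteine's feeble FRAP response I might expect those three serums to be slightly undersold. In fact, at this ratio the mixture reads around 1.7 to 2 times the sum of its parts. The thiol probably reacts with the phenol's oxidation products, though the excess tends to outrun simple recycling, so I can't calculate it away. I could end up advancing two weaker serums on an assay artefact.

CUPRAC is worth the wait, since such mixtures add to within about 5% there. Each tube will get 1 mL of 10 mM copper(II) chloride, 1 mL of 7.5 mM neocuproine in ethanol, 1 mL of 1 M ammonium acetate and 2 mL of diluted serum, with a reading at 450 nm after 30 minutes. I'll confirm additivity in our serum base by running the two compounds apart and together at matched concentrations, and then rank on the CUPRAC values.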